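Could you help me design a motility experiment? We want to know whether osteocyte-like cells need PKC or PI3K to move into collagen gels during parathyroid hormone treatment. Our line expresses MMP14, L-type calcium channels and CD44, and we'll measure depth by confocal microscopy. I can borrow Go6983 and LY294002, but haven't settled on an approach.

Borrowing those would give you one intervention per suspect, with an outcome that many processes feed. Anything else the intervention suppresses then swells the suspect's apparent role. Immunologists risk this when silencing one family of retroviral relics in the genome: other families can drop too, possibly through feedback, while the intended one gets all the credit.

For you, the bystander could be the L-type channel, which both drugs reportedly affect. It may explain why they block hormone-induced elongation. For movement into gels that is only a suspicion, but you could end up naming two kinases when neither is needed.

Since repeats, survival assays and phosphorylation blots would miss this, spend your wells on independent tests. Use a second, unrelated inhibitor for each kinase. For PI3K, take wortmannin at up to 1 µM, renew it during migration and check phospho-Akt. Include PMA without hormone, plus nifedipine and diltiazem titrations. Until independent approaches agree, describe movement only as sensitive to the particular drug.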